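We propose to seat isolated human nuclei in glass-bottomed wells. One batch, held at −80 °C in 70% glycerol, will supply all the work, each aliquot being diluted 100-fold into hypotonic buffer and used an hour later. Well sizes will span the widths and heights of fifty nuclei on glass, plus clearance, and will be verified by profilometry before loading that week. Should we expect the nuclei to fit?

Moulded wells can depart from their drawings, but profilometry will catch that. I also considered the use of stored material in a fitted device, since a specimen may not regain its dimensions when its medium is restored. Nuclei frozen in this much glycerol can remain about a quarter narrower and a third lower, for unknown reasons, leaving wells designed for fresh ones too large.

That error requires the measured and loaded nuclei to have different histories. Here a single frozen batch supplies both, with the same dilution, surface and delay. Whatever shrinkage occurs is already in the design measurements. I expect a good fit, and recommend making the wells from those dimensions, with the proposed clearance and no correction factor.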